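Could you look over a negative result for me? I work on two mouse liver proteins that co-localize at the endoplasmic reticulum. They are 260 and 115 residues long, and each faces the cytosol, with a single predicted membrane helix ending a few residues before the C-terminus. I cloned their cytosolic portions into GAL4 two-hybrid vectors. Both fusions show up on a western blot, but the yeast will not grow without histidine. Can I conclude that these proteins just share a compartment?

Not yet, because you may have removed what they bind with. These are tail-anchored proteins, whose anchors can provide the contact or position the partners. Although GAL4 reporters are nuclear, anchored fusions can activate them selectively.

Reclone both genes through their native stop codons, with the GAL4 domains at the N-terminus, and make each as bait and prey. Treat these as your main constructs. Beside them, run each intact protein against its shortened partner, plus the doubly shortened pair, in both orientations. Score growth without histidine and, more strictly, without adenine. Include empty vectors and an unrelated tail-anchored ER protein, since only an anchored control exposes sticky helices.

Growth confined to the intact pair, with clean controls and expressed deletions, means the signal needs the anchor region. It does not prove that the helices touch. Confirm it by reciprocal co-immunoprecipitation of N-terminally tagged proteins, with and without anchors.

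The precedent is narrow and comes from plants, so let this comparison decide for your pair. If everything stays blank, try split-ubiquitin.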